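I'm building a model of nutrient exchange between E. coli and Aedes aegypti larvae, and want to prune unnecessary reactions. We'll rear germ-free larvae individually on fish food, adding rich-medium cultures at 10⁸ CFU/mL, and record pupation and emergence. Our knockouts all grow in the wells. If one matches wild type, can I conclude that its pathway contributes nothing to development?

Consider what an earlier stage hands on to your assay. A need that has been met in advance won't show when you cut off later supplies. Certain rhinoceros stem cells form germ-cell precursors without a second dose of the growth factor BMP4, possibly because the first was enough, which hardly makes BMP4 irrelevant.

Your earlier stage is the rich culture. Larvae consume those cells, probably obtaining nutrients that offset the deletion. At your density even a major defect can disappear, so you could prune reactions that matter.

Base the decision on larvae started with roughly 10³ CFU/mL, where almost all bacterial biomass must be built from their diet. Check that wild type succeeds, verify mutant numbers in water and washed larvae, and treat the 10⁸ wells as a test of rescue.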